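If your protein leaves a sizing column where four subunits should, and the crystal structure shows four, you'd assume the matter was closed. Yet an assembly of six can emerge just there, because compactness and falling apart both delay it. You need a mass measurement that ignores shape.

Now take the protease SPRTN. Short, blunt DNA prompts it to nip the tail off histone H1, but the shortened histone can run with the intact one, so you score a real activator as idle. In each case two things occupy one position, and we report the one we had in mind.

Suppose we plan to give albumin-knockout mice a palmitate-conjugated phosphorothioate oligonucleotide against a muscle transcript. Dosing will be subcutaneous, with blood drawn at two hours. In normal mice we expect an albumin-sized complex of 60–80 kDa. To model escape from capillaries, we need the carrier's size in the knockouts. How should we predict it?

Notice that all we know of this complex is a size, and a size can cover several occupants. Albumin is our expected tetramer, and any similar binder hides like the clipped histone. Overlook it, and you'll hand the drug to lipoproteins, overestimating the carrier severalfold.

The evidence is slim, but the peak can stay at 60–80 kDa without albumin. A better mass won't help us, since the candidates really are alike in mass. Instead, measure Kd with and without palmitate, and divide each carrier's concentration by it. Histidine-rich glycoprotein, a plausible but unconfirmed substitute, scores a few hundred at 1 µM, against about 30 for HDL. Drop albumin, adjust for knockout protein levels, and sum by size window. These scores assume trace drug, and a real dose may saturate scarce carriers, so confirm in whole plasma at the concentration expected at two hours, and name a carrier only after depletion and add-back.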